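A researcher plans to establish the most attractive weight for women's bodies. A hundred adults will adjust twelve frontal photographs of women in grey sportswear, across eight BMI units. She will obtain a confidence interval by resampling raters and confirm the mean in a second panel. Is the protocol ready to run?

Both checks operate inside a single way of measuring. Any shift that the method introduces is common to every observation, and so never appears in the interval. Brain imagers face this when the network layer that best matches a brain region holds across listeners but changes with the comparison metric.

Here the display corresponds to the metric, and an optimum peculiar to photographs could be published as a general ideal.

Men's faces are set about 1.4 BMI units heavier in two-view 3D than in frontal photographs, while rater changes hardly register. The cause is unknown, and for bodies this is only grounds for suspicion. Before running, she should add front and half-profile 3D views of the same women, present both formats to each rater in randomized blocks, and report both optima with their paired difference.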